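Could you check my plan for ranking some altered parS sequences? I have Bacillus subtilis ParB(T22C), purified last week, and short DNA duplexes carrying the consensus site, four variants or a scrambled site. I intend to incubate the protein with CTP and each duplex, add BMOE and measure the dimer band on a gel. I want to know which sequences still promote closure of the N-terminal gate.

Your plan suits the question. This cross-link misleads when it is used to measure chromosome loading in cells. There, much of the localized ParB apparently has an open gate, while hydrolysis mutants close even off DNA. You are asking about closure itself in purified protein, which gives a clear dimer with CTP and parS, so go ahead.

1. Remove thiol reducing agents, which consume BMOE.
2. Hold protein, CTP, magnesium and DNA concentrations constant across reactions. Include controls without CTP, without DNA and without BMOE.
3. Run the consensus and scrambled duplexes first to confirm that they separate. Choose an incubation time before the consensus signal levels off, so that weaker sites remain distinguishable.
4. Cross-link every sample for the same time, quench with a thiol and run SDS-PAGE.
5. Calculate dimer divided by the sum of dimer and monomer in each lane, then subtract the scrambled value.

Rank the variants using independent replicates, and report the result as stimulation of gate closure under your reaction conditions.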